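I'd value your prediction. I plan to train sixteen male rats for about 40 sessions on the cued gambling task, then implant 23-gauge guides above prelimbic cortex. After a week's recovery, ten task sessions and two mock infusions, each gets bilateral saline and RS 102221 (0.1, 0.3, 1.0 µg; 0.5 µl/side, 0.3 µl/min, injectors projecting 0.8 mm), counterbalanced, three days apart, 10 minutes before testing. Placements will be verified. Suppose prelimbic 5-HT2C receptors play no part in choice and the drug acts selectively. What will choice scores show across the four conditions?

Let's ask what differs between a rat's four test days. If the drug is selective and these receptors play no part in choice, dose has no route to the score, so any pattern must come from the procedure.

We might worry about tissue damage. The guides are about 0.6 mm wide, and each injector pass disturbs cortex involved in decision-making. But the guides end above the target, and any lasting surgical effect is present under saline and drug alike. Ten postoperative sessions let performance settle, and we can compare them with the preoperative baseline. Four infusions of 0.5 µl, each delivered over 100 seconds, are a modest burden. To mimic a drug effect, damage would have to track dose, whereas counterbalancing spreads any cumulative injury across doses. It could add a little noise, but is unlikely to produce a dose trend.

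We should also consider handling stress and carryover. The mock infusions take the edge off the first, and three days should be ample for such small local doses to clear. After about 40 training sessions, preferences are usually stable enough that remaining drift is small beside the differences between rats.

So we expect essentially the same choice scores under saline, 0.1, 0.3 and 1.0 µg, with no systematic dose effect. Risk-preferring rats should stay risk-preferring and optimal choosers should stay optimal, each fluctuating around its own postoperative baseline. The design should return the null result your premise implies.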